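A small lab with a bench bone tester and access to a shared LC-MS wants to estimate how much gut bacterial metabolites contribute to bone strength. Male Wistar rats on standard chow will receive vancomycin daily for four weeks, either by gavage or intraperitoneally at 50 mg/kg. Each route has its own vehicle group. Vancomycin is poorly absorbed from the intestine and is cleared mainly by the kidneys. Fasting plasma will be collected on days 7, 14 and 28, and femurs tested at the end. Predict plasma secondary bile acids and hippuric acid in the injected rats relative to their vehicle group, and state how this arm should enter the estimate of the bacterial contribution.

We would like to say that gavage hits the gut bacteria, injection hits only the host, and subtracting one effect from the other isolates the bacterial contribution. That requires injected vancomycin to stay out of the intestine. But poor absorption describes movement out of the gut, and mainly renal clearance leaves room for some to enter it through bile or the gut wall.

Let's see how much would matter. A 300 g rat receives 15 mg a day. If just 1% reaches the lumen, an illustrative guess, we have 150 micrograms in roughly 10 g of contents, or 15 micrograms per gram. Susceptible Gram-positive bacteria are inhibited at around one to a few micrograms per millilitre. Binding to contents will lower the free concentration, but poor absorption now keeps the drug where the bacteria are, and we replenish it for 28 days.

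The clostridia that make secondary bile acids are vancomycin-sensitive, so we expect deoxycholate and lithocholate to fall relative to injected vehicle, probably less or later than with gavage. Hippurate depends partly on bacterial production of benzoate from chow, so we lean towards a fall there too. That prediction is weaker, because hippurate is renally cleared and any vancomycin kidney injury would raise it. A normal plasma value could therefore hide reduced production. Fasting and route-matched vehicles take care of recent feeding and handling, but cannot separate these drug effects.

If both arms lose bacterial metabolites, subtraction removes part of the very effect we want. It also subtracts systemic toxicity that the gavaged rats scarcely experience.

The risk of bias is too large to use the injected arm as a bacteria-intact control. We would report it separately as mixed systemic and gut exposure, and base our estimate on gavage versus its own vehicle, interpreted as the effect of disrupting vancomycin-sensitive bacteria, of which metabolite loss may be only one part.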